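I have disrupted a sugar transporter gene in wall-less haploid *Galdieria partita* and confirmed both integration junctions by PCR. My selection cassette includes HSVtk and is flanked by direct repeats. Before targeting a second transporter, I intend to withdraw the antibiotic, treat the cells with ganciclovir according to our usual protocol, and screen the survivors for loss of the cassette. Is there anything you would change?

Go ahead with ganciclovir. Drug choice becomes a problem in *Cyanidiococcus*, where ganciclovir only slightly inhibits CAT–HSVtk cells and 5-fluoro-2′-deoxyuridine is used instead. Your alga is *Galdieria partita*, in which ganciclovir works, so there is no reason to switch.

Use your normal dose in antibiotic-free medium, with treated and untreated cultures of both wild type and the disruptant. Clone the survivors, verify excision with flanking and cassette-specific PCR, and make sure antibiotic sensitivity has returned. You can then move on to the second transporter.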